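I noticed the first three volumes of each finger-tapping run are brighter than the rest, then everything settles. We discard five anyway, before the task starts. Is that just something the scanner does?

Yes, that's normal. The tissue starts each run fully magnetised, so the first volume gives the most signal. The pulses then repeat too quickly for complete T1 recovery, and the signal falls over a few volumes to a steady state.

Yours settles after three and you discard five before the task starts, so you're covered. Just make sure your tapping onsets are counted from the first volume you keep, or the model will be off by five TRs.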